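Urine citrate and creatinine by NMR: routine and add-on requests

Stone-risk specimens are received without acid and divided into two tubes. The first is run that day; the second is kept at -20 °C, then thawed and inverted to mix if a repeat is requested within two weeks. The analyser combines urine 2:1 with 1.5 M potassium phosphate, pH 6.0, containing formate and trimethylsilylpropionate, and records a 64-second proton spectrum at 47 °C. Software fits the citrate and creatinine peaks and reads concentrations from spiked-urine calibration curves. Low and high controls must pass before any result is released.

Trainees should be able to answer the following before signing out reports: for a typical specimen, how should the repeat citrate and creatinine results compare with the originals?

Proton NMR measures dissolved citrate and creatinine from the size of their characteristic signals, which is proportional to concentration. The concentrated phosphate buffer brings specimens to a similar pH and ionic strength, limiting differences in peak position and shape. Trimethylsilylpropionate provides a chemical shift reference, and the calibration curves convert fitted signals into concentrations. Both tubes go through the same procedure, so a real difference would require a change in the amount dissolved during storage.

The question is therefore whether freezing and thawing removes either compound. Both are small, chemically stable molecules. Bacteria can consume citrate in unacidified urine left warm, but this effectively stops at -20 °C, and conversion of creatinine to creatine is negligible over two weeks in the freezer. Thawed urine can contain a sediment of urates or calcium salts, but citrate and creatinine are very soluble at urinary concentrations, and the fraction trapped in an ordinary sediment is small. Inversion removes the concentration gradients formed during freezing, and dilution and warming in the analyser help redissolve some of the sediment. This tube also undergoes only one freeze and thaw. Storage under these conditions should not materially alter either result.

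For a typical specimen, the repeat citrate and creatinine should match the originals within normal between-run imprecision, roughly a few percent and somewhat more near the lower limit of quantitation. No meaningful upward or downward bias is expected, and the citrate-to-creatinine ratio should likewise be preserved. A value very close to a decision limit may fall on the other side through ordinary analytical variation, without indicating deterioration.

Once the low and high controls pass, report the repeat in the usual way, with no correction for frozen storage.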